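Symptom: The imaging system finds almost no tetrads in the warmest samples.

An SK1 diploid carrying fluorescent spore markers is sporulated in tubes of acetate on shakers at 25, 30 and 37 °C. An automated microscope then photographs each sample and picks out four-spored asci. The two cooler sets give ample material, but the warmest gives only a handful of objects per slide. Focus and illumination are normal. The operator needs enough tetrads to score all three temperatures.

Likely cause: If the raw images also lack asci, suspect the liquid culture. The highest temperature at which yeast sporulates depends on how it is cultured. At 37 °C, expect only a small minority of SK1 cells to sporulate in liquid, but a large majority on plates.

Remedy: Move the entire series onto agar, so that temperature remains the only variable. Cooling the warmest shaker would remove the condition you wanted to measure.

1. Prepare plates containing 2% agar, 1% potassium acetate, 0.1% yeast extract and 0.05% glucose.
2. Grow at least three independent 5 mL YPD cultures overnight at 30 °C.
3. Spin each gently for two minutes, take up in 450 µL sterile water, and plate 150 µL portions.
4. Hold at the assigned temperatures for ten days.
5. Suspend a quarter lawn in 1 mL water, leave the asci undigested, and image within three days.

Verification: Count four-spored asci by eye, since incomplete asci can become commoner in the heat. Confirm 2:2 segregation of each marker, because lost fluorescence can resemble a crossover.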